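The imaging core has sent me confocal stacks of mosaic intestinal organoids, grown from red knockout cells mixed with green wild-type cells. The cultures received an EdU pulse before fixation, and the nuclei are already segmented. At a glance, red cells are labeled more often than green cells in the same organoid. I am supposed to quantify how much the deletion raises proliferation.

A quick red-minus-green figure would credit the knockout with any slowing of its green neighbors, which share its space and growth factors. I don't know whether that happens in these organoids, so I should measure it.

I will request parallel mosaics containing either red knockout or red wild-type cells, with the same green preparation, ratio and density. Using independent cultures as replicates, I will compare EdU-positive fractions red against red and green against green, with confidence intervals. The red contrast gives the knockout's change under competition, while the green contrast shows how far my supposed baseline moved.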